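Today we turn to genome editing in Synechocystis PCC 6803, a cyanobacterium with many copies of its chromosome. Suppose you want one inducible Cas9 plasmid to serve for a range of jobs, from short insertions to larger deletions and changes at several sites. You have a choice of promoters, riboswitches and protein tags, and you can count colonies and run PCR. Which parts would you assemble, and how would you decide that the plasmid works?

Your plasmid has two jobs. It must spare the cells before induction, and it must edit them afterwards. Turning expression down as far as possible takes care of only the first.

Put a degradation tag on Cas9 and you can still delete nblA or make a short insertion at rbcL. Target three sites together, however, and you will rarely edit any of them. You can also fail on a deletion of about 2 kb that untagged Cas9 completes. Probably the weakened design makes too little enzyme to edit every chromosome copy.

Why not go to the other extreme? The stronger, leakier riboswitch E*, behind a weakened Ptrc, does better on some deletions, but with some guides it leaves you few transformants.

So write down this default: untagged Cas9, driven by Ptrc with its full leader and riboswitch B. The leader means the 5′ untranslated region and a constant region, and you copy it along with the promoter. Use an RSF1010 plasmid that also carries your repair template and a weakly expressed guide. For later plasmid removal, include LVA-tagged MazF under the nickel-inducible promoter PnrsB.

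At the bench, select transformants with no inducer. Take fresh colonies straight to plates containing 0.25 mM theophylline. Wait 10–14 days, then test green, unbleached colonies by PCR for loss of the wild-type allele. Finally, move edited clones to 10 μM nickel without the selecting antibiotic. That cures roughly a quarter to three quarters of colonies, so check which have lost the plasmid.

This is a partial solution. Some sites yield nothing, insertions of about 1 kb are rare, and complete triple edits are few.

And don't grade a guide by its death toll. Induction usually kills most cells, yet at nblA editing begins without inducer, and most cells survive fully edited. When killing is poor, genotype colonies grown with and without theophylline, and let those genotypes decide whether the guide stays.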